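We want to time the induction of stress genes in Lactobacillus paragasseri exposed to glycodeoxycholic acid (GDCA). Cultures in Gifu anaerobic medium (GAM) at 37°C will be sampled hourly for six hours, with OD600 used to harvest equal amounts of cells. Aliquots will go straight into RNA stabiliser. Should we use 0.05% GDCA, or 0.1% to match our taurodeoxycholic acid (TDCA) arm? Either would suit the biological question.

Best answer: Transcripts changing during handling would be the usual concern, but immediate stabilisation takes care of that.

I'd look instead at choosing one compound's dose because it suits a relative, in cultures that must remain easy to pipette all day. Similar compounds needn't leave a medium in the same physical condition, and a difference that develops slowly is invisible when you mix the tubes. Once a culture stops flowing, a measured volume no longer reliably contains its share of the cells.

For you, that would spoil both the harvest and the OD600 used to size it. You could lose the late GDCA samples, or read a sampling fault as late gene regulation, with no way of knowing the direction of the bias.

Choose 0.05%. At 0.1%, GDCA can gradually set GAM solid, while half that concentration allows six hours of sampling. TDCA can stay at 0.1%, as can glycocholic and taurocholic acids, so the deoxycholate core alone doesn't predict the problem. If you need matched doses, include TDCA at about 1 mM, which is roughly the molarity of 0.05% GDCA.

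The solidification is unexplained and has been described only once. Before spending any RNA reagents, rehearse the whole six hours with and without bacteria, checking each hour that the tubes run when tilted and pipette cleanly. Reduce the dose and repeat if they don't.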